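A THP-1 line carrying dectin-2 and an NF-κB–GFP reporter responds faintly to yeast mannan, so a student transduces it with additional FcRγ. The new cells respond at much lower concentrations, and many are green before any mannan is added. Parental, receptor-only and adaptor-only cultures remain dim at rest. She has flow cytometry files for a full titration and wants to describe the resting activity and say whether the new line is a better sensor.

Begin with what reaches the receptor. It meets added mannan, L, and also high-mannose glycans belonging to the culture, S. As a rough model below saturation, a cell's fluorescence is

F = b + g(L + S),

where b is ligand-independent signal and g is a gain that FcRγ raises. An untreated cell gives b + gS. Calling all of that spontaneous assumes S is zero, although every cell carries glycans. A baseline that needs both receptor and adaptor most likely reflects gS.

To separate the terms, block binding with a sugar that occupies the receptor without clustering it.

1. Set up cultures in 25 mM mannose, 25 mM nonbinding galactose and ordinary medium.
2. Maintain them for about 48 hours, because GFP already made clears slowly. Measure after a further 16-hour mock stimulation.
3. Confirm that mannose spares a dectin-1 response, since it can alter metabolism.

A fall with mannose alone supports recognition. The remainder need not equal b, as competition and GFP clearance may be incomplete. Nor does the test locate S on the same cell, on neighbors or in serum. The explanation has narrow experimental support, so each line needs testing.

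Now let g vary among cells. Amplifying S broadens the baseline and lifts it toward the response ceiling. Doses can therefore overlap more even as brightness rises and EC50 falls. Channel capacity captures that loss.

4. For both lines, take about 100,000 cells over ten doses from zero to saturation, and bin F.
5. Compute I = H(L) + H(F) − H(L, F), with H = −Σp log₂p, and maximize over dose probabilities.
6. Sparse bins inflate this value, so resample at several sizes N, regress on 1/N and keep the intercept. Use a bin count where estimates plateau and shuffled labels give almost zero bits.
7. Explain any difference by comparing the variance of the per-dose means (signal) with the mean of the per-dose variances (noise).

The new line distinguishes doses better only if its capacity rises.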